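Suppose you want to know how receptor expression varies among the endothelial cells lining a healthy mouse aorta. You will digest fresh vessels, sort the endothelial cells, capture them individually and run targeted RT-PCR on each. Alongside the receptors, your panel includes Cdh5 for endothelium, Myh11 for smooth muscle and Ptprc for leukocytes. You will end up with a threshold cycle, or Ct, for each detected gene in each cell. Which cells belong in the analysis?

Your instinct will be to reject anything carrying another lineage's marker. But in freshly isolated mouse aortic endothelium, this assay detects Myh11 throughout the population, at levels far below those in smooth muscle. Follow that instinct and you discard the whole population. Whether the cells make this RNA or pick it up during digestion is unsettled, so a weak signal alone proves neither a doublet nor a change of identity.

What you need most is something to measure it against, so collect smooth muscle cells from the same digest. Assay both populations with intron-spanning primers to avoid amplifying genomic DNA. Keep captures that show one cell under the microscope and express the reference genes Gapdh and Hprt. Sorting lets contaminants through, so still remove cells with unrelated markers such as Ptprc.

Now plot Myh11 Ct for the Cdh5-positive cells beside the muscle cells, remembering that higher Ct means less transcript. Should most of your candidates lack Myh11, use strict exclusion. Flag any that overlap the muscle as ambiguous. When most are weakly positive and stand well apart, filter by level.

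There is no established cutoff. Start by trying the average of the two median Ct values, provided it lands in a clear gap. Keep Cdh5-positive cells whose Myh11 is undetected or has a Ct above that line, and drop cells strongly expressing both lineages' genes. Move the line one or two cycles each way, and report any conclusion that changes as dependent on the cutoff. This selects cells without removing any RNA carried along with them.

Mouse lung, brain and skeletal muscle endothelium still call for strict exclusion, because about four in five sorted cells there carry only their own marker.

For your aortic cells, finish by confirming identity. Look for the endothelial genes Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf, having verified that your muscle reference expresses those two. If the retained population passes, analyze it as endothelium. Otherwise, set it aside.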